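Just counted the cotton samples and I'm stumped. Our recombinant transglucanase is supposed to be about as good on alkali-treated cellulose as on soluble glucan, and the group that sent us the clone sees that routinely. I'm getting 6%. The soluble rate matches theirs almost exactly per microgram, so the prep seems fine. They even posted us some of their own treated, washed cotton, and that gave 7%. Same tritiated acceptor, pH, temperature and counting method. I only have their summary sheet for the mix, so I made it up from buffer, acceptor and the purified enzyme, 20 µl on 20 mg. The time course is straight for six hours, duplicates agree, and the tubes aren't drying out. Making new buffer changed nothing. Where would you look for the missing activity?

I'd look for a carrier protein missing from the summary sheet. Dilute purified enzyme can stick unproductively to 20 mg of cotton, leaving a low but steady rate while the soluble assay looks perfect. Their mix may contain BSA, or their enzyme may be a cruder prep that supplies its own blocking protein.

In order, I would do the following:

1. Titrate BSA at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), mixed in before the enzyme meets the cotton. A routine 0.1% can be far too little for that much fibre, so if you try only one dose, use 3% (30 mg/ml). Include enzyme-free blanks and the same series on soluble glucan. A large rescue on cotton alone points to sticking. The dose needed may vary between enzymes, so compare donors at the lowest concentration that gives the plateau, and report it.
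2. Ask for their bench protocol, particularly additives, enzyme purity, enzyme amount per tube and whether the cotton goes in damp. A higher dose could saturate the binding sites, so try five times the enzyme and look for a disproportionate gain.
3. Check wetting, since 20 µl barely dampens that much cotton. Try 5 mg in the same volume, prewetted and blotted, or add 0.05% Tween 20.
4. If nothing helps, check the washing and scintillant soaking times, because tritium within fibres counts inefficiently. Recount after an overnight soak, and have them count one of your samples.

To confirm sticking, leave enzyme on cotton overnight in a humid box without acceptor, elute in buffer for six hours and assay on soluble glucan against a no-cotton control. Recovery should rise with BSA.

If the gap survives all that, swap enzyme aliquots and run both preps side by side.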